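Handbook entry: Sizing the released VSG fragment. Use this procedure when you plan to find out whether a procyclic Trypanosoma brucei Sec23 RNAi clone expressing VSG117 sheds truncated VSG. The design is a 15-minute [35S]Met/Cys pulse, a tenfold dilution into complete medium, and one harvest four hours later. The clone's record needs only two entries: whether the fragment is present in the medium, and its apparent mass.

The fragment appears when labeled VSG is exported and cleaved. In these lines, labeled VSG keeps increasing for roughly half an hour after dilution, so measuring transport rates requires cycloheximide in the chase. Here you need only presence and size, which that increase cannot change.

1. Chase for four hours to let the fragment accumulate.
2. Pellet the cells and immunoprecipitate both fractions, to distinguish released from cell-associated VSG.
3. Run both beside markers, because mobility gives apparent mass.

Use ordinary dilution, without the drug.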